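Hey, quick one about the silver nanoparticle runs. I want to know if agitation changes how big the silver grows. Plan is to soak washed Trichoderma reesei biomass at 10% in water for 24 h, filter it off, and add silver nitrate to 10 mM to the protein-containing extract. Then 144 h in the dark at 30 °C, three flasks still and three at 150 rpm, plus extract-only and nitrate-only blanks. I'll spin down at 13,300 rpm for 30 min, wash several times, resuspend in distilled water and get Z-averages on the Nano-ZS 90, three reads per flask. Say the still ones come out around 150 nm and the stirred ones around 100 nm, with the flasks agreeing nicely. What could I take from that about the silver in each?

You could say that agitation gives smaller hydrodynamic sizes in the washed suspensions, but you couldn't say that the silver is 150 and 100 nm across, or even that it grew larger in the still flasks.

DLS measures whatever diffuses as one object, including silver, bound extract and associated water. A single protein layer would add only roughly 5–20 nm to the diameter, which wouldn't explain your gap. However, a crude fungal extract can also bind many small silver cores into one cluster, and pelleting encourages clumping while washing leaves tightly bound material in place. The Z-average is intensity-weighted, so those clusters count heavily. Identical cores of, say, 20 nm could give both readings if shaking just changed the coating and clustering. That would reproduce nicely between flasks, and neither blank would reveal it, since neither contains coated silver.

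Put some of each flask on a TEM grid and measure a few hundred individual cores. Comparing those distributions will tell you whether agitation changes the silver itself.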